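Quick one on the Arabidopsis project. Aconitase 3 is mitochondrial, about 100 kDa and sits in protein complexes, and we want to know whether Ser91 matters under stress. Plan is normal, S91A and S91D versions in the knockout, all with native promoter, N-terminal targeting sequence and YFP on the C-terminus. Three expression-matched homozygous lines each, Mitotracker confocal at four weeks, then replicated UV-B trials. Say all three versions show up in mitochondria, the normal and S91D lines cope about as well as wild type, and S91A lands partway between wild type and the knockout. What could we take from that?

That would suggest Ser91 is needed for full UV-B tolerance, probably through phosphorylation, since the phosphomimic works and the non-phosphorylatable version only partly rescues. Matched expression, independent lines and mitochondrial localisation argue against dosage, insertion or targeting effects.

YFP adds about 27 kDa, so could it be disrupting the enzyme's complexes? If that mattered for tolerance, the normal tagged version should rescue poorly, yet it performs like wild type. All three also carry the same tag, leaving residue 91 as the difference between them. So the reading holds: Ser91 contributes to aconitase 3's role under UV-B, S91A retains partial function, and the pattern supports phosphorylation there without directly demonstrating it.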